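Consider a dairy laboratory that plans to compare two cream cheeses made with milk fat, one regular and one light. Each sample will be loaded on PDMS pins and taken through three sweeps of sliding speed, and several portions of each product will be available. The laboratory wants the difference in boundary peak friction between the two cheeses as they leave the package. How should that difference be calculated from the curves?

Only the first sweep begins with unrubbed cheese. Let its expected peak be P, and write the next two as P − a and P − b, where a and b are the decreases caused by earlier sliding.

Averaging all three gives P − (a + b)/3. Discarding the first gives P − (a + b)/2. Extra replicates remove neither offset, and the offsets cancel between products only if both have the same a + b. The mean first sweep of fresh portions estimates P directly.

In model spreads of rennet casein and palm fat on PDMS, the peak does fall and narrow, and it changes less when corn dextrin alone replaces fat. Cream cheese may behave differently, so start with first sweeps and check. Average each sweep number across fresh 1 g portions, cleaning between them. If a high first peak fails to return on the same pins, condition them and retest.

Pool if the sweeps agree within replicate scatter. Otherwise, subtract the light cheese's mean first-sweep peak from the regular cheese's, and report later sweeps separately.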